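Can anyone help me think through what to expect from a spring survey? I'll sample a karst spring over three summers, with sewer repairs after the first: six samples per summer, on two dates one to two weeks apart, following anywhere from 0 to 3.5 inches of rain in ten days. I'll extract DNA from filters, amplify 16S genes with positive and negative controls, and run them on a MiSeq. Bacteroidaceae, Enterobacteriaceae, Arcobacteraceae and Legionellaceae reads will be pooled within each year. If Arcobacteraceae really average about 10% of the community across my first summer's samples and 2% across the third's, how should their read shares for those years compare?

Rain can shift a karst spring's community within days, so pooling two dates could give a profile that resembles neither. That matters if you want to describe a whole summer or credit the repairs. Your 10% and 2%, however, are already averages across the samples collected, and pooling should preserve them. Very uneven sequencing depth could overweight one date, which you can avoid by averaging each sample's proportion.

Extraction efficiency, primer matching and 16S copy number can also move read shares away from cell shares. To erase a fivefold difference, that bias would have to change severalfold between years, which is unlikely with a consistent protocol. As a rough illustration, a constant twofold overrepresentation would give about 18% and 4%, still nearly fivefold.

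You should therefore see an Arcobacteraceae read share roughly four to five times higher in the first summer than in the third, in the neighbourhood of 10% versus 2%, though the ratio is more dependable than either percentage. Use total bacterial reads as the denominator, since using only the four families would measure something different. The decline would be real for your samples, although with two dates per summer, rainfall could contribute to it as well as the repairs.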